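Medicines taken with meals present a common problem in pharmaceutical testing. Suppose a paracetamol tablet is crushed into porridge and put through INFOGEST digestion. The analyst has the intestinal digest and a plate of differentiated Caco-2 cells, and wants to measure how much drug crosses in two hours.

Pass the clarified digest through a 3 kDa membrane, check drug recovery, and dilute 1:10. A 10 kDa membrane removes intact enzymes, yet its filtrate can open the barrier at this dilution despite normal MTT viability, exaggerating transport. The tighter membrane generally prevents this, although tolerance of 1:5 varies with the meal.

Because findings differ among laboratories, verify the preparation by measuring electrical resistance before and after exposure. The treated after/before ratio must be at least 80% of the medium-only ratio, and viability at least 80% of control. Otherwise, dilute further.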